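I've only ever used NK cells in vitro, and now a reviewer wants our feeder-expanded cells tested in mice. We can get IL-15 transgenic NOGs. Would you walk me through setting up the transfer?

I'd start with 2 to 5 million NK cells by tail vein in unirradiated females aged 8 to 12 weeks. The transgene supplies IL-15, so you need no cytokine injections. Once your animal protocol covers the work, pilot both doses in three mice each, because feeder-expanded cells can cause rapid, donor-dependent weight loss, particularly at around 10 million or after irradiation.

- On day 12, wash the cells and reseed them without any cytokines, including IL-15, so they arrive less activated and are less likely to cause that weight loss. Grow extra in case numbers fall. The benefit varies between labs, so compare weight and engraftment with a few mice given unrested cells in your pilot.
- Harvest on day 14, at least a week after the last feeder addition. Look for over 90% viability, no remaining feeders, negative mycoplasma and endotoxin tests, and under 1% CD3-positive cells. Deplete T cells if necessary, as they can cause GVHD later.
- Wash twice, pass through a 40 µm strainer and resuspend in PBS at 200 µl per mouse. Prepare about 30% extra and inject within an hour.
- Warm the mice, remix the cells and inject slowly with a 27 to 29 gauge needle. Borrow an experienced injector, since missed veins look like poor engraftment.
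- Weigh daily for a week, then three times weekly. Agree endpoints with your vet beforehand, typically 15 to 20% loss, laboured breathing or persistent hunching.
- Take a small bleed weekly and stain for mouse CD45 and human CD45, CD56 and CD3, with a viability dye and counting beads. At about four weeks, collect spleen, liver and marrow too, as blood can underestimate persistence.

If the reviewer wants efficacy, use a luciferase-labelled line that your cells kill in vitro. A common starting point is a million K562 intravenously, followed by NK cells one to three days later, with weekly imaging. Confirm tumour take first, then compare vehicle and NK groups of six to eight mice, ideally with two or three donors. Subcutaneous tumours are easier without an imager, but NK cells infiltrate them poorly.

Should engraftment disappoint, raise the dose gradually or pilot 0.9 Gy of irradiation four days before transfer, changing one thing at a time. These mice are very radiosensitive, so don't borrow settings from other strains, even NSG.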